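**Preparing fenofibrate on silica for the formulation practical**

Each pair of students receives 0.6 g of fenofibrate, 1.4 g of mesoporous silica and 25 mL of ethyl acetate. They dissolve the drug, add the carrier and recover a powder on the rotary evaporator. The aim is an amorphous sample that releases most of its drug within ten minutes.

1. Boil off the solvent at 77 °C with the evaporator vented. Hot solvent probably keeps the drug dissolved as it enters the pores, whereas the usual 40 °C under vacuum leaves some crystals and slows release.
2. Keep the pump off while liquid remains, because suction cools the mixture even in a hot bath.
3. Then dry below 10 mbar for 30 minutes to clear retained solvent, and check the residue.
4. If release is poor, verify the evaporation temperature before changing solvent or using less drug, since correcting it may be enough.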